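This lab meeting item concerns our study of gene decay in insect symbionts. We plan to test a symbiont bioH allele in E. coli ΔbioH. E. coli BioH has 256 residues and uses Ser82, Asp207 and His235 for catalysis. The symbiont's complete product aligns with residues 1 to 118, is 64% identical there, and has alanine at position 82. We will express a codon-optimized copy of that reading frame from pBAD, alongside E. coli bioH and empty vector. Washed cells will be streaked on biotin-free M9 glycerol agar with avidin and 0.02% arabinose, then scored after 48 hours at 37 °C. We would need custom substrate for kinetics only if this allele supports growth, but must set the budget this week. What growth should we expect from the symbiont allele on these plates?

My first thought is that this is a dead enzyme, but 64% identity is substantial, so I want to see whether any activity could survive. The product ends at about residue 118, which removes Asp207, His235, much of the hydrolase fold and the cap that engages the acyl carrier protein substrate. The remaining catalytic position has alanine instead of the serine nucleophile. All three members of the triad are therefore gone, and the identity tells me about ancestry rather than function.

Could the missing portion be restored? Some symbionts rescue broken reading frames through slippage or readthrough, but this construct contains only the codon-optimized short frame, and alanine would remain at position 82 anyway. A partner fragment might exist in the symbiont, but it is not being supplied, and the deletion host has no BioH to contribute. Stronger expression cannot compensate for an absent active site.

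Could the streak grow regardless? Cells need very little biotin, so carryover is a reasonable worry, but washing and avidin deal with the external supply. Internal stores or weak activity from other host esterases might give a faint haze, and a suppressor might give an occasional colony. Those would be equally likely with the empty vector, which is already included.

Might the conditions conceal real activity? Glycerol avoids glucose repression of pBAD, and 0.02% arabinose should supply ample enzyme for such a low-flux pathway. A symbiont protein could be unstable at 37 °C, but cooling would not restore its catalytic residues. The E. coli bioH control will show whether the plates support complementation.

I expect no growth from the symbiont allele beyond the empty-vector background at 48 hours, while E. coli bioH should form clear colonies. I am very confident of this. I would run the plates as planned and leave the custom substrate out of the budget.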